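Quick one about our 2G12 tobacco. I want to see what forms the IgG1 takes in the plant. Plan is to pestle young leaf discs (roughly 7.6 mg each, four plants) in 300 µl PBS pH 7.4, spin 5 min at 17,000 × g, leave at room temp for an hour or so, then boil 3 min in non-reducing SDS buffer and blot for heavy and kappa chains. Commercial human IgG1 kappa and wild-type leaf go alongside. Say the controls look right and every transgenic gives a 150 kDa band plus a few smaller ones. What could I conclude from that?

The obvious reading is that the plants contain assembled IgG plus some smaller antibody species. Grinding does release proteases, so could those bands arise during your hour on the bench? That would take substantial activity, but you're diluting the tissue roughly fortyfold at pH 7.4, while most vacuolar and apoplastic proteases prefer acid, and folded IgG is fairly resistant. It has already spent far longer in the leaf, so I'd expect the hour to add little. The first reading holds: your plants make full-size H2L2 antibody, and the smaller forms, whether cleavage fragments or assembly intermediates, were very probably there before you ground the discs.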